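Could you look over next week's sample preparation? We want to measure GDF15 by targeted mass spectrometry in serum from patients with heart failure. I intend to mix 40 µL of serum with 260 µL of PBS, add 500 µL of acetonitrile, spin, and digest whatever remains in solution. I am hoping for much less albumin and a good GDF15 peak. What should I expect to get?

Expect good albumin removal, but you risk discarding GDF15 with the pellet. Your mixture is serum diluted twentyfold in 62.5% acetonitrile. With water as the diluent, small, scarce markers mostly stay soluble there. With PBS they come out at lower solvent percentages, leaving no range that both clears the abundant protein and keeps the markers. Here is my plan.

1. Replace the PBS with water, which is the change that counts. Start at 60% by mixing 40 µL of serum, 280 µL of water and 480 µL of acetonitrile.
2. Hold at 20 °C for one hour, then centrifuge for 10 minutes at 12,000 × g. On average, roughly 95% of the major abundant proteins should go.
3. Establish recovery for GDF15 itself. Add the intact protein to pooled serum before precipitation, and process water and PBS versions together. A peptide standard added afterwards cannot reveal this loss.
4. Take up the dried supernatants and pellets in one buffer, and assay both for GDF15 and albumin.

Once recovery is confirmed, run the patients with water, unless PBS equals it on both measurements.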